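# Estimating fusion protein cleavage from an anti-mCherry blot

## The two halves give different answers

When a fusion protein is cut in two, the cleaved fraction on a Western blot can depend heavily on which half you probe. For mCherry–YFP protease reporters in lysates of virus particles, anti-mCherry gives a several-fold lower estimate than anti-GFP, which detects the YFP half. The free mCherry band is faint even in samples that look about half cleaved by anti-GFP. Imaging mCherry release from permeabilized particles needs no blot transfer and fits the higher estimate better.

The usual calculation is P/(P + U), where P is the product signal and U is the uncleaved signal. It assumes that both species are recovered equally and give equal signal per molecule. Taking the mCherry ratio at face value therefore risks calling substantial cleavage negligible.

Free mCherry is probably under-detected. It may transfer to the membrane less efficiently than the fusion, or the antibody may bind it less well.

## Probe both sides of the cut

Run one partly cleaved sample in duplicate lanes, probe one for mCherry and the other for the opposite half, and compare P/(P + U) at unsaturated exposures. Each cut yields one of each fragment, so a much lower mCherry value means the discrepancy affects your system. Agreement alone does not exclude both fragments being under-detected.

## Estimate the extent of cleavage

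A workable approach is to read the anti-GFP blot alongside a transfer-free assay. Measuring mCherry release works for these reporters because the YFP half carries an anchoring protein that keeps uncleaved molecules in the particle. Neither measurement is an absolute standard.

If you need an absolute figure from the mCherry blot, the first thing to try is calibration, which is untested for these reporters. Blot equal molar amounts of fully cleaved and uncleaved reporter alongside your samples, and calculate k = P(fully cleaved)/U(uncleaved). The corrected fraction is P/(P + kU) for either transfer or antibody bias, provided k is constant.

## When to trust an mCherry ratio

The discrepancy is known for one reporter design and one antibody pair, with semi-dry transfer to nitrocellulose. Whether it extends to other fusions, cell lysates, purified digests, antibodies or transfer methods isn't established, so do not borrow a correction factor.

Uncorrected mCherry ratios track broad trends between samples blotted alike, although some constructs change rank between assays. By default, use the ratio for those trends and treat it as a possible large underestimate of absolute cleavage. Do not conclude that cleavage is poor from a faint mCherry band alone.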